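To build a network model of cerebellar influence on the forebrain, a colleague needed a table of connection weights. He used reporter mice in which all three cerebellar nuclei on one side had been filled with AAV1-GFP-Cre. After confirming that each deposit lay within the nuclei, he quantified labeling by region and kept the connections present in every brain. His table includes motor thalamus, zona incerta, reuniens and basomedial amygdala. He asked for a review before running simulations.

The reuniens and amygdala weights may belong to the parabrachial nucleus. It surrounds the superior cerebellar peduncle, along which virus probably escapes from deposits that appear confined. Directly infected parabrachial neurons then label their own targets. Keeping only reproducible connections offers no protection, because each injection can leak alike, and larger volumes appear to leak more.

Return to the sections before simulating anything. Survey every ipsilateral parabrachial subdivision, including the external lateral one. Under matched imaging conditions, judge its nuclear GFP against two references: the injection core for direct infection and ventrolateral thalamus for weak transsynaptic labeling. Remove brains with substantial infection or robust parabrachial output labeling, such as dense central and basomedial amygdala fibers. In any that remain, plot each unexpected weight against residual infection. State your exclusion rule, since the evidence is qualitative and supplies no tested threshold.

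Build the model on independently established connections, including motor thalamus and zona incerta. Add the doubtful ones only after separate confirmation, such as retrograde tracing. They may exist, but this table cannot establish them.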